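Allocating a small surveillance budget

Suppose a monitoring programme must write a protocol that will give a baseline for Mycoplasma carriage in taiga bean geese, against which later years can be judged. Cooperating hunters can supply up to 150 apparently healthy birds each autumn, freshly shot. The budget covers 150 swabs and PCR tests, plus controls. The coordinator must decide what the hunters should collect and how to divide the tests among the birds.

The customary protocol takes a throat swab, on the grounds that Mycoplasma is a respiratory organism, but in hunted taiga bean geese this misses almost every carrier detectable at the cloaca. Most birds are positive cloacally, so the programme would set a baseline near zero for something common, and large changes in carriage could pass unnoticed. If these mycoplasmas reside mainly in the cloaca and reproductive tract, such a gap is just what one would expect.

Splitting the budget between two sites is also poor value. It halves the number of geese to 75, while the throat swabs contribute few or no additional carriers.

The protocol should instruct hunters to take one cloacal swab per bird into its own labelled tube. The laboratory screens it with a genus-specific 16S rRNA PCR and the usual controls, and reports the proportion positive as detected carriage. Any later extension to live-caught birds, or to another species, region or season, should begin with both swabs from 15–20 birds, dropping the throat only if the cloaca finds carriers and the throat adds little.

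For the autumn hunt, spend all 150 tests on cloacal swabs from 150 geese.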